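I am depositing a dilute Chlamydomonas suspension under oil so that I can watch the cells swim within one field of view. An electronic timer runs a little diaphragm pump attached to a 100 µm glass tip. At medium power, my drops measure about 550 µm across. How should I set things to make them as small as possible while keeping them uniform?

Nothing comes out until your pump, starting from rest, overcomes the capillary pressure at the tip. Full power seems to get there quickly and consistently, whereas reduced power needs longer pulses and gives a minimum about twice as big.

Select maximum pressure and 10 ms. Trim the pulse by 1–2 ms at a time, sizing several drops at each step with V = πd³/6. Once shots drop out or become uneven, return to the previous duration. Ease off the pressure if you see jetting. Evidence across devices is thin, so recheck your final choice with new drops.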